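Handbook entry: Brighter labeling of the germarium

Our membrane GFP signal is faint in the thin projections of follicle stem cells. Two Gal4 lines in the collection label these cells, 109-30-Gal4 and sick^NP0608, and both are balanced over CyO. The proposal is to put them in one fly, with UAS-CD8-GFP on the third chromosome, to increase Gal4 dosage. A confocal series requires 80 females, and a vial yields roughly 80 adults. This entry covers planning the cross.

Most people would assume one third straight-winged progeny and set up six vials. Expect those vials to give essentially only curly flies. The 109-30-Gal4 element lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608.

1. **Write the driver as a *sick* mutant in the crossing scheme.** This exposes the conflict before any food is used. For a driver of unknown position, use splinkerette PCR: digest genomic DNA with BstYI, ligate adaptors, perform two nested PCRs and sequence the product. The flanking DNA identifies the host gene.

2. **Verify any new assignment.** Cross to a lethal allele, and compare expression with an independent Gal4 insertion in that gene. Position alone is insufficient, because many insertions leave their host functional.

3. **Try untested pairs on a small scale.** Failure with NP0608 does not settle other alleles, and even this pair could leave rare survivors. If both parents carry CyO and the class is fully viable, n adults will all be curly with probability (2/3)^n. An entirely curly brood limits the straight-winged frequency to about 3/n with 95% confidence.

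4. **Expand only crosses that yield the class.** At viability v relative to curly siblings, its share is f = v/(2 + v). Obtaining N females at A adults per vial averages 2N/(Af) vials. With v near zero, no practical number suffices.

5. **Abandon the double-driver design.** Cross each line to the reporter separately, which leaves one working copy of *sick*, and boost the signal with anti-GFP staining. If you later want loss of function, use RNAi limited by temperature-sensitive Gal80 or marked clones, so that the animals can develop.

6. **Keep the driver identical across compared groups.** Reducing *sick* can shorten the projections you are imaging, so controls need the same impaired copy.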